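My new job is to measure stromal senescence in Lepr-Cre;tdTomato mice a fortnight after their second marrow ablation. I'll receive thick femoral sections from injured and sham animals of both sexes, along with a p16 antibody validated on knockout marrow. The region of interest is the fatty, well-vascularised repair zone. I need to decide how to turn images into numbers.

Most people would worry about p16 antibody specificity, but the knockout validation covers that. What bothers me is that I'd be deciding what something is from a tag attached long before I look. Anything that happens in between is hidden, because the signal survives it. Certain protein probes hop from their target to a partner subunit, so the final gel names the wrong protein.

My tag won't hop, but its owner can change. Red stromal cells become red adipocytes, whose thin rims and squashed nuclei still look stromal. Counting them together would inflate my estimate, and I might report fat accumulation as stromal senescence.

In this injury model, adipocytes actually account for most of the lineage's p16 and SA-β-gal. So I'll add perilipin and LepR antibodies and follow every positive nucleus through the z-stack. Each red cell goes down as an adipocyte, perilipin-negative LepR-positive stroma, or other. For each class I'll calculate density and positive fraction per mouse, analysing the sexes separately. Only a rise over shams in the stromal fraction will support a stromal claim.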